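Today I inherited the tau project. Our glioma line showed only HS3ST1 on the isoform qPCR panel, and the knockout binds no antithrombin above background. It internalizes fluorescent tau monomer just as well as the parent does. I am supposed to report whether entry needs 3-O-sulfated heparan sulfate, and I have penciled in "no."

I was wrong to rule it out. Antithrombin misses some 3-O-sulfated motifs, and undetectable mRNA does not prove absent product, so both checks could overlook the same material. Something like three-quarters might remain, although that estimate is poorly established. To find out, I need LC-MS/MS of lyase-digested heparan sulfate from parent and knockout, quantifying several 3-O-sulfated tetrasaccharides against carbon-13 standards as well as the disaccharides. Meanwhile I will write, "Tau uptake does not require HS3ST1-dependent, antithrombin-binding sites. Other 3-O-sulfated structures remain untested."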